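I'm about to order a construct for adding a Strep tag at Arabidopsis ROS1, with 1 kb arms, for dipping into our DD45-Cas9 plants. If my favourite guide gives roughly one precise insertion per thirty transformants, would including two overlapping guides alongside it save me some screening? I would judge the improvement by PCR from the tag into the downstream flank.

Order it with your favourite guide alone. At this locus, going to three or four cassettes, even with different guides, makes precise insertions severalfold scarcer, and your flank PCR would keep looking healthy. Since the outcome isn't the same in every lab, check it with a parallel construct carrying that guide three times, using the same donor and Cas9 plants. Screen a starting batch of several hundred T1s from each, and compare how often primers outside both arms amplify the correct complete allele. Until then, make your lines with one cassette.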